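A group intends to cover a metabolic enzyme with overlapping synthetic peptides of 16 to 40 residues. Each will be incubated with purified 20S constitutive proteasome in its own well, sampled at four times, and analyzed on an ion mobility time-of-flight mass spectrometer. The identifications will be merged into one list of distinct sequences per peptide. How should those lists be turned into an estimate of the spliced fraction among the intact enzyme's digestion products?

Calculate two spliced fractions per peptide, one for products that keep an original end and one for internal products. The reason follows from how the lists arise.

Every substrate has two ends, whatever its length. Many products of a short peptide include one, whereas very few products of a protein do. Let w be the fraction of unique products that are terminal, T their spliced share, and I the internal spliced share. Counting everything together gives

P = wT + (1 − w)I.

T is about one half and I about one eighth, so P is roughly 0.125 + 0.375w. If w were 0.8, P would exceed 40%. As w approaches zero, P approaches I, close to the tenth to an eighth that whole proteins give. Pooling thus overstates protein splicing by an amount that depends on the peptide design. Extra time points and ion mobility leave this arithmetic unchanged.

The lists also contain fragments of faulty synthetic chains. A fragment spanning a deletion looks spliced, and because the proteasome must first cut it out, an enzyme-free well misses it. Together, these facts give the procedure.

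1. Merge the time points, counting each sequence once per substrate, and subtract products found in enzyme-free wells.
2. Search each undigested peptide for faulty precursors, especially deletions, and exclude products sharing their junctions.
3. Apply one minimum length, such as eight residues, to spliced and non-spliced products.
4. Call a product terminal if it contains the substrate's first or last residue, in either splice partner. Call the rest internal.
5. Within each class, divide unique spliced products by all unique products.
6. Confirm key spliced products with independently synthesized substrate.
7. Report both shares and compare peptides class by class, using your own internal values as the guide to the intact enzyme.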